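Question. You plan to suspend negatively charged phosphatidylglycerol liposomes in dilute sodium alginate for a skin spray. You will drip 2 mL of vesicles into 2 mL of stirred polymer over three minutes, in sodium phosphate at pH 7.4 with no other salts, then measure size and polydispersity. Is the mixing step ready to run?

Model answer. Gradual addition means that early particles sit in polymer while fresh ones arrive. That can matter when the wait changes their surface enough to attract the newcomers. Cationic liposomes dripped into an anionic polymer can aggregate, probably because the first turn negative and bind later, still positive ones. Several slow rates can then agree while all cause clumping, so one would test a quick injection into vigorously stirred excess polymer, followed by lower and higher polymer concentrations if clumps remained.

That process needs particles of both signs. Here the vesicles start negative, alginate is also negative at pH 7.4, and the buffer supplies no multivalent cations to link them. Nothing reverses charge, so the first vesicle repels the last. The step is ready: add over three minutes and measure as planned.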